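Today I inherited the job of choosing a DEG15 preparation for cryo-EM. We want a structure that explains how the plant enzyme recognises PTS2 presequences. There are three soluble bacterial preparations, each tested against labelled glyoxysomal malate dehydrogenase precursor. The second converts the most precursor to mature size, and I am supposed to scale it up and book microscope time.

Picking the strongest band could give us a structure of enzyme that cannot recognise PTS2 presequences specifically. This precursor yields its mature product even with unrelated proteases or with DEG15 acting nonspecifically. I will first incubate fresh preparations with thiolase and glyoxysomal citrate synthase precursors, requiring discrete mature products from both and none in buffer or inactive-enzyme controls. All three may fail despite calcium and calmodulin, in which case the booking waits. The evidence on bacterial enzyme is limited, so I will seek plant-derived dimer to check that my assay works.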